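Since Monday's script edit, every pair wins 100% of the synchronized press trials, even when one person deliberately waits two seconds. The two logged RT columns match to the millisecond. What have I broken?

You're almost certainly using one person's RT twice. The difference is then always zero, so every trial passes. Since the wins are affected too, the duplication happens before scoring.

Compare Monday's script with the previous version, starting where the RTs are assigned. The likeliest slip is a copied line that still refers to player 1's variable, key or device. Next, check whether both players take the first event from a shared keyboard buffer, or whether the response loop now exits after either press. Each player needs their own key's timestamp, and the loop should run until both have responded or the deadline passes. The other candidates are reading the clock once after both presses, or making both RT lists the same object, as rt1 = rt2 = [] does in Python. For those, timestamp each press as it arrives, or create the lists separately.

To tell them apart, print the raw key events and run a trial with A pressing two seconds late, then one with B late. If both columns always follow the same person, it's the copied variable or mapping. If they follow the earlier press, it's the buffer or loop exit. If they follow the later one, look for a shared clock read or overwritten value. If the cause isn't obvious, revert and reapply the edits one at a time.

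Before the next pair, confirm that a late press from either side loses, a missing press never wins, and pressing together wins with slightly different RTs. Keep that as your routine check after any edit.

Flag every session since Monday. You can recompute RTs if separate presses survive in a raw log or trigger channel, but those pairs still received success feedback regardless of what they did, so I'd exclude this task from their main analysis.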